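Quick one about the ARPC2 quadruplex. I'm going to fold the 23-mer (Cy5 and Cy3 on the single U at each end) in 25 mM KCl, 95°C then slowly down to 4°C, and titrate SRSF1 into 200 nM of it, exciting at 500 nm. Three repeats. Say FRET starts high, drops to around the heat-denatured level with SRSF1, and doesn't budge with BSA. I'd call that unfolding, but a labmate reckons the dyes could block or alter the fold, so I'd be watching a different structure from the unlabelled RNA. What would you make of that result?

I'd call it unfolding by SRSF1 too. For the dyes to mislead you, they'd have to stop the quadruplex forming or favour some other compact fold. They sit on the terminal Us, outside the G-tracts that build the core, and RNA quadruplexes in potassium are generally very stable and strongly prefer the parallel form. End labels might nudge the stability a little, but they're unlikely to change that structure. If folding were blocked, you also wouldn't expect high starting FRET that collapses on heating. SRSF1 takes the signal to about that denatured level while BSA does nothing, which is just what you'd expect if it binds and opens the quadruplex.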